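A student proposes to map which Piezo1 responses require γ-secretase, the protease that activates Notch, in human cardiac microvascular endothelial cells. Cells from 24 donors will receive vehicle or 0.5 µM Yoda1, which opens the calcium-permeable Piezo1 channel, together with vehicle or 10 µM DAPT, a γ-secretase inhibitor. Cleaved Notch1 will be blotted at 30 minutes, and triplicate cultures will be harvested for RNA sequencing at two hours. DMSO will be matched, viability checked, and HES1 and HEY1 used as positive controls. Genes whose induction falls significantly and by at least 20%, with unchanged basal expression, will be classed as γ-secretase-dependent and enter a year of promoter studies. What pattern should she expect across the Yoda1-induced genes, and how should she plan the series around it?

The tempting prediction is a tidy split, with Notch targets losing induction and other calcium-responsive genes untouched. I want to see whether these treatments would really deliver that.

Solvent and toxicity are covered. Two hours limits secondary transcriptional cascades, and pairing within donors handles much of the variability. Other γ-secretase substrates could contribute, but her label is γ-secretase dependence, so that is no error.

What else is DAPT, though? It is a greasy compound present at twenty times the concentration of Yoda1, and it leaves uncleaved protein stubs in the membrane. Piezo1 is sensitive to its membrane surroundings, and Yoda1 works by lowering its mechanical threshold. From what I know of Yoda1, 0.5 µM is generally submaximal, so a small shift in channel sensitivity or calcium handling would pass straight into transcription. I don't know that DAPT causes such a shift, but nothing here measures the stimulus the cells actually receive.

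Would her criteria catch it? If calcium entry fell by a third, most induced genes might lose a similar share. Basal expression could stay unchanged because the channel is mostly quiet without agonist. Cleaved Notch1, HES1 and HEY1 would fall under either explanation. With 24 donors in triplicate, a shared 20% reduction could easily become significant, and she would spend a year searching promoters for something that happened at the membrane.

So I confidently expect strong suppression of the canonical Notch targets. Much more tentatively, I expect partial blunting across many other induced genes, and that is the pattern she must plan for. A fixed cutoff would slice such a continuum into two artificial classes.

Before committing all the donors, she should measure Yoda1-evoked calcium in a few, with and without DAPT at her exact doses and timing. If it falls, the series should include a lower Yoda1 dose without DAPT that matches the reduced calcium signal. Promoter work should then go only to genes suppressed clearly beyond that matched response or, if calcium is unchanged, beyond the general trend across induced genes.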